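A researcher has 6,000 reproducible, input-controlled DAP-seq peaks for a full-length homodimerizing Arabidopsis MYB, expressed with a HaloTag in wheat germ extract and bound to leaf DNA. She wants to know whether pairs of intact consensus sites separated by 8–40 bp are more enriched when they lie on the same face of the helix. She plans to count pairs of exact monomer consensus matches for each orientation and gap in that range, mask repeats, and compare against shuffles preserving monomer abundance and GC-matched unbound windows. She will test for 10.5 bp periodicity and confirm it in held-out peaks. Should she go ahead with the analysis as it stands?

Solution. The quantity to estimate is the enrichment of intact site pairs as a function of spacing, so the task is to find anything that could create or conceal a 10.5 bp rhythm in that curve. Start with the motif definition. A cooperative dimer can tolerate a weak second site, and exact matching will miss such pairs. That would matter for a survey of all dimer binding, but her question concerns intact consensus sites, and exact matches select precisely those.

Next, consider periodicity unrelated to the MYB. Plant DNA contains tandem repeats and weak helical sequence patterns associated with nucleosome positioning. DAP-seq uses naked DNA, so nucleosomes cannot restrict access, although those patterns remain. Shuffles alone would erase them and could make ordinary genomic structure look like enrichment. However, the GC-matched unbound windows retain that background, and masking deals with repeats. Leaf DNA also keeps its methylation, which may suppress some sites but has no evident reason to do so at alternating spacings.

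Then check the geometry and numbers. Gaps of 8 to 40 bp give 33 positions, about three helical turns, enough to distinguish a recurring preference from one favored spacing, though not to measure the period finely. Different orientations may peak at different gaps and cancel if pooled, but she counts them separately. Exact pairs could be sparse even among 6,000 peaks, yet testing one prespecified period draws on all gaps together, and the held-out peaks guard against fitting noise.

Finally, consider the preparation. HaloTag capture puts many proteins on one bead, so fragments with two sites might be retained by neighboring molecules. Randomly arranged neighbors should mostly raise pair recovery across spacings without favoring a helical face. In any case, she is asking about enrichment, which does not require proving a dimer contact.

She should go ahead as planned. The design matches the question, and I am fairly confident that its existing controls cover the plausible sources of a false rhythm.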